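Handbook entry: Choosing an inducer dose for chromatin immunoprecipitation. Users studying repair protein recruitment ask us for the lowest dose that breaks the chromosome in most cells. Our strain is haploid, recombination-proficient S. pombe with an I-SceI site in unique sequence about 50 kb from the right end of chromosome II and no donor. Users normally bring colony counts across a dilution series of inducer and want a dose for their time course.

Choose the dose by distal marker loss, because survival here can stay near 100% despite cutting.

1. Insert a marker beyond the site. Broken chromosomes can shed that dispensable tip, degrade roughly 20 kb inward and gain a new end by repeat recombination.
2. Induce without marker selection, so healed cells live.
3. Recover on noninducing medium, replica-plate and subtract uninduced loss. Confirm by PCR, since silencing mimics loss.
4. Take the lowest dose giving mostly marker-free colonies. This readout is unvalidated, so verify early cutting by Southern blot.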